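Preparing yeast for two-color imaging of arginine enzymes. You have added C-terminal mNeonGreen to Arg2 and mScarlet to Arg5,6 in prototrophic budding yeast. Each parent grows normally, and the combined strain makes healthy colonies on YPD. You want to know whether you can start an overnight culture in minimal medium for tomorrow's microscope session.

Treat this strain as requiring arginine until you have tested it. These tags, harmless separately, can together cause auxotrophy, which YPD hides. Cleavage of Arg5,6 should leave Arg2's partner, the kinase, untagged, so known contacts offer no assurance. Spot washed tenfold dilutions of untagged, single-tagged and double-tagged cells on YPD and on minimal medium with and without 1 mM arginine. If only the double needs arginine, image the parents separately. Repeat in each genotype, because the failing pair can change. The evidence covers plates in one background, and your tags may differ.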